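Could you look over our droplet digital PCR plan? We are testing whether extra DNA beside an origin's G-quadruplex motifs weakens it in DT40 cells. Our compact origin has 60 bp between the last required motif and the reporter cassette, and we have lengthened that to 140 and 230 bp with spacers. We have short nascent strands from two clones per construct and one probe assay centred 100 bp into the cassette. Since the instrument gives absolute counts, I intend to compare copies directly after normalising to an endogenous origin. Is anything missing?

You need assays at the same distance from the motifs. Your present one lies 160, 240 and 330 bp away in the three constructs. Droplets count the molecules containing a target, but nascent strand coverage varies across an origin, even with kilobase-long strands. A displacement of under 200 bp can alter the signal about twofold, so your compact origin could look strongest even if all three fire equally. I would proceed as follows.

1. Set zero at the 3′ end of the last required G4, and count downstream along the G-rich strand to each amplicon midpoint.

2. Choose a common distance, D, that permits insert-specific assays. Here 330 bp is convenient, because your existing assay already provides it for the longest construct.

3. Place each midpoint D − L bp into the cassette, where L is the motif-to-cassette length. For L values of 60, 140 and 230 bp, that means 270, 190 and 100 bp. Stay within about 20 bp of these positions.

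4. Calibrate each assay on genomic DNA from the corresponding line. Report enrichment relative to a strong endogenous origin in the same preparation, accounting for copy number, and include a background assay about 5 kb away.

5. Run all three assays on both clones of every construct, and plot enrichment against distance from the G4. If the curves overlap, there is no sign that the spacers weaken the origin. If the lengthened constructs are consistently lower at several matched distances, a real effect is supported.

Should a spacer shift or broaden the profile, initiation may no longer be anchored to the motifs, and no single assay can rank the constructs. Replication timing can help then, although it does not always track nascent strand signal. Evidence for the size of the position effect is slim, so read it from your own curves and do not simply divide by two.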